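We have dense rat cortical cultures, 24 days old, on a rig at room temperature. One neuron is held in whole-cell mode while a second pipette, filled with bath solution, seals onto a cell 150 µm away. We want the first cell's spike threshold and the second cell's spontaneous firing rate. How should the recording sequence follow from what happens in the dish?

Sealing requires outflow and indentation, which open mechanosensitive channels even with bath solution in the pipette. A calcium wave spreads at roughly 50 µm/s, covering 150 µm in three seconds. Neighbors that respond stay more excitable for minutes, so an early threshold equals the resting threshold minus a fading shift of about 2 mV. Input resistance never moves and cannot signal recovery.

It follows that start time = latest seal or failed approach + 10 minutes, with 5 the minimum. As a precaution, delay cell-attached spike counting equally.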